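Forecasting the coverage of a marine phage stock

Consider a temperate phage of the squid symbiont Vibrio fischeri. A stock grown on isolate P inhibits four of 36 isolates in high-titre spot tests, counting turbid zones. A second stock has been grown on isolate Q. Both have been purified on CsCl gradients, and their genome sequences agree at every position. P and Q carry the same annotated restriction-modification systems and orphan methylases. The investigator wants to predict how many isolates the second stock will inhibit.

A forecast of "about four again" is far too confident. Host range depends jointly on the phage and the bacterium that last produced it. The forecast should allow for little change, some narrowing, or severalfold broadening, even to around 25 isolates.

The apparent safeguards do not tighten this interval. Hosts with matching genes may methylate phage DNA differently, altering its protection against restriction. Such marks travel through a gradient inside the particle and are missed by ordinary sequencing. This mechanism is suspected rather than established, and the evidence is too thin to supply a standard multiplier.

The best guide is the behaviour of other phages grown on both P and Q. If their Q stocks are generally much broader, move the central estimate up accordingly. Expect little gain among isolates that lack the receptor.

To settle the matter, spot both stocks side by side at equal titre in triplicate. Check newly inhibited isolates for plaques at dilution, as a zone does not prove replication. Finally, passage each stock through the opposite host. If the ranges exchange, the effect is reversible and non-genetic.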